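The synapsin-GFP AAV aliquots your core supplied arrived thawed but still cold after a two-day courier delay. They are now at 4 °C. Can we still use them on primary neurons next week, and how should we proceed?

Yes, they should be fine to use. AAV is stable for a few weeks at 4 °C, and two days thawed but cold is unlikely to have cost much activity. Keep next week's aliquots in the fridge, since refreezing adds another freeze-thaw cycle. Any you won't need within two or three weeks should go to −80 °C now, marked as thawed once.

Before use, flick gently and spin briefly to recover liquid from the cap. Dilute into culture medium just before adding, using low-binding tubes and tips, because dilute virus sticks to plastic.

Use your usual dose if you have one, with an extra well at three times that amount. Otherwise, try 1,000, 10,000 and 100,000 genome copies per cell, based on the supplied titre, alongside an untreated well. Adding virus around DIV 4 to 7 works well. GFP usually appears within five to seven days and brightens through the second week, so don't judge it too early. Choose the lowest dose that gives good labelling and healthy cells. There's no need to repeat the qPCR titre, as it counts genomes and won't reveal lost infectivity.

If even the highest dose is faint after two weeks, send us the lot number and delivery details so we can look into a replacement.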